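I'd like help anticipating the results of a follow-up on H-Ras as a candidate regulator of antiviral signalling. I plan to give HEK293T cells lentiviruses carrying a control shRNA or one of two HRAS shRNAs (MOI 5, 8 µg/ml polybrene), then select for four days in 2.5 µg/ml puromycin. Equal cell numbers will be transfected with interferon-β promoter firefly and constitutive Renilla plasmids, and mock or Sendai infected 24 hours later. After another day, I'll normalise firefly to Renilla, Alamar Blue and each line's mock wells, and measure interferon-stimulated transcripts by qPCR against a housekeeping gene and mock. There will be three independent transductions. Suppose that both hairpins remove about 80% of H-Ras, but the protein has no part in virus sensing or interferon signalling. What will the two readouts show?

Sendai virus should activate RIG-I signalling normally in all three lines. Could losing H-Ras slow growth enough to blunt the response anyway? That is unlikely in HEK293T cells, which retain K-Ras and N-Ras and whose proliferation is driven largely by adenoviral proteins and SV40 large T antigen. You also start with equal cell numbers, and modest differences in growth or general expression over two days will largely divide out through Renilla, the housekeeping gene and each line's mock wells. All three lines share the transduction and selection.

Expect strong Sendai induction of both the interferon-β reporter and the interferon-stimulated transcripts, with both HRAS hairpins matching the control shRNA within ordinary experimental variation.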